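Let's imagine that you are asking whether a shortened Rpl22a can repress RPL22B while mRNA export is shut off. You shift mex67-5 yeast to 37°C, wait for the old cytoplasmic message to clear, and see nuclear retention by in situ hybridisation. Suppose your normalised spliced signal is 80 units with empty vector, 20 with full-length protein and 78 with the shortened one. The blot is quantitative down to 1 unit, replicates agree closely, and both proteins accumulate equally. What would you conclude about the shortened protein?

Look at the empty vector first. In this kind of experiment, the export block can remove so much spliced RPL22B that even a good repressor has nothing visible to do. When the control ends up near the detection limit, equal lanes tell you nothing, and that is when you would delete RRP6 to recover a usable signal. Different labs get different results here, which is why you check the control on your own blot.

So let's check ours. It stands at 80, and we can measure down to 1. Even a tenfold drop would be easy to see. The full-length protein also gives a clear drop under the very same conditions. Nothing is being hidden, and we have no reason to build another strain.

Now do the ordinary calculation, one minus the construct's signal divided by the empty vector's. For the full-length protein, that is 1 − 20/80, or 75 percent repression. For the shortened protein, it is 1 − 78/80, which is essentially none. You conclude that the shortened protein fails to repress under these conditions.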